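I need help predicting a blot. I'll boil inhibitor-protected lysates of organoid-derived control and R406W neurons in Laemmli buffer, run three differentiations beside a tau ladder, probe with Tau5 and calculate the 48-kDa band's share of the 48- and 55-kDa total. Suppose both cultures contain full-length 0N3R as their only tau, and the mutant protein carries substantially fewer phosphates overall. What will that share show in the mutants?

Phosphorylation slows tau on SDS gels by more than the added mass would suggest, and the phosphates survive boiling in Laemmli buffer. Unphosphorylated 0N3R runs at about 48 kDa, so your 55-kDa band should be its more heavily phosphorylated form. Tau5 recognises a central epitope far from residue 406 and detects both.

Two tau bands could also reflect different isoforms or cleavage, but that would require a substantial second species. With full-length 0N3R as the only tau, and inhibitors protecting the lysates, there is none to confuse the ratio. The ladder's longer isoforms may run near 55 kDa, but that alignment would not mean your cells contain them.

Phosphorylation sites also differ in how much they slow tau, so the share could stay flat if the lost phosphates were all at sites with little effect on mobility. That is unlikely with a substantial overall loss, especially as R406W lies beside the C-terminal sites, including S396 and S404, that contribute to the shift.

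I expect the 48-kDa share to be higher in the mutants, with signal moving down from 55 kDa towards the ladder's 0N3R band. It will show the direction of the phosphorylation change, though it will not scale directly with phosphate number.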